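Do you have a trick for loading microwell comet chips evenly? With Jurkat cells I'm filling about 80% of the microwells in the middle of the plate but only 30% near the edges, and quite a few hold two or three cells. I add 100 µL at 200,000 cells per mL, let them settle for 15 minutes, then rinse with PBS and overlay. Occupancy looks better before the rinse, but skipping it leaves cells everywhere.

The rinse is probably pulling cells back out, so I'd change that first. Let them settle for 30 minutes, draw off the suspension from the well walls, and remove the loading frame gently. Tilt the chip slightly and run about 5 mL of PBS slowly across it from a spare margin, never pipetting directly onto the arrays. Check under the microscope and repeat only where needed, since a few strays matter less than empty microwells. If that still strips the edges, try a slow dip in a tray of PBS. Overlay promptly with low melting point agarose at 37°C, added dropwise, as pouring can also dislodge cells.

The doubles and triples are probably a separate matter of microwell size or clumping. Jurkats are only about 10 to 12 µm across, so several fit in a 30 µm well. Use wells of around 20 µm if you have the choice, and pass the cells through a 35 to 40 µm strainer just before loading. Halving the concentration also reduces multiples, but costs occupancy, so keep your present density until the rinse is fixed. For average percent tail DNA, multiple cells per microwell are generally acceptable, and you mainly need singles for studying variation between cells.

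To find any remaining edge problem, photograph the same central and outer fields before rinsing, after rinsing and after the overlay. If the edges are already poorer before the rinse, check that the chip is flat and evenly clamped, because outer wells can leak. Keep it covered while loading so the edges don't dry, and remix the reservoir before each dispense. A gentle rock halfway through settling gives cells on the surface another chance to drop in.

Even 30% occupancy is usable if it gives you 50 to 100 scorable comets per well. If the perimeter still falls short, fill it with buffer and use the inner 60 wells, spreading replicates across positions.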